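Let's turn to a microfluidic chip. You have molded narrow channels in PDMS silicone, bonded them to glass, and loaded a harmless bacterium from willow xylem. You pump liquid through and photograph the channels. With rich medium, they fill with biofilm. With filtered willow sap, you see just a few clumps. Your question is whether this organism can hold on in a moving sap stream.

A quick verdict of "it washes away" would blame the bacterium for what may be your chip's fault. You copied the vessel's shape and fluid but left out its cellulose-rich wall. In sap, that omission can cost you most of the biofilm, however good things look in rich medium.

So line the channels before you load more cells. Take carboxymethyl cellulose coupled to dopamine, which acts as the glue. Make it 20 milligrams per milliliter in water, and add 20 microliters of one molar sodium hydroxide to each milliliter. Fill the chip, keep it at 37 degrees Celsius overnight, and flush three times. Check a spare channel for Calcofluor White fluorescence.

Now run sap through lined and unlined channels at equal speed, with sterile controls for both. Measure the fraction covered in ten or more fields, and repeat with fresh cultures. Only then vary the speed, since gentle flow may favor biofilm over stagnant or fast conditions. We have little evidence across organisms, so those unlined channels are your check that the lining helps.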